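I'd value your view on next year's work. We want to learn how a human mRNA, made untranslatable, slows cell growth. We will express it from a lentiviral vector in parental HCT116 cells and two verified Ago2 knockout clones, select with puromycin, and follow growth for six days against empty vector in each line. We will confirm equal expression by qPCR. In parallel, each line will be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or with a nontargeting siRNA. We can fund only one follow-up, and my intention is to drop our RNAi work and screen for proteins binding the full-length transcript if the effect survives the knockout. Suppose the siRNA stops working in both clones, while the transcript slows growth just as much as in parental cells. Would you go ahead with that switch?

That result would be hard to blame on a poor knockout. Two verified clones make a clonal accident unlikely, empty vector in each line accounts for their different growth rates, and qPCR guards against extra expression masking a partial rescue. With the siRNA failing as well, I would accept that your transcript does not need Ago2.

Dropping RNAi takes a further step, though, because your cells retain the genes for Ago1, Ago3 and Ago4. Ago2 is the main slicer, but repression through a seed needs no slicing, and the other Argonautes can recruit the same TNRC6 silencing machinery. Your siRNA control speaks to this, since it shows that they cannot sustain the effect of that particular guide. That does shift my expectation somewhat away from RNAi.

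How well does that guide stand in for whatever your transcript might produce? It arrives once, as a finished duplex, and is diluted as the cells divide. Your transcript is made continuously and could yield many fragments, with different lengths, ends and routes into an Argonaute. The siRNA might depend on Ago2 for efficient removal of its passenger strand, while those fragments load adequately into Ago1 or Ago3. In that case you would see just what you describe, with small RNAs still causing the slowdown.

Your only follow-up would then be aimed at the wrong molecule. A screen with a long RNA will almost certainly return binding proteins, so nothing would warn you of the mistake, and you could spend the year validating irrelevant partners. Nothing so far shows that the intact transcript is the active form.

I cannot tell you which mechanism is right, but I would not switch on this result. First repeat the growth assay while expressing a TNRC6-derived peptide such as T6B, which blocks this repression across the Argonaute family, and confirm the block with a reporter for an endogenous microRNA. If growth recovers, stay with RNAi. If the reporter is released and the transcript still slows growth, fund the screen.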